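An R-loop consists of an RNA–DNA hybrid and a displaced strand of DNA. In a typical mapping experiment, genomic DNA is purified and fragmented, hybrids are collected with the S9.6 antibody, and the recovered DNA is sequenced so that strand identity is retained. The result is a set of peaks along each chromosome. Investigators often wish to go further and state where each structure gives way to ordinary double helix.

A hurried analysis mistakes the enzyme's cutting preferences for the borders of the R-loop. Restriction peaks mostly end at restriction sites, while S1 nuclease can yield shifted borders and less faithful strand profiles. The appropriate reagent is mung bean nuclease, which eliminates the displaced strand and cleaves the junction with little loss of hybrid. Apply 5 U per 100 µl overnight at 37 °C, then purify, sonicate and immunoprecipitate. Borders appear as accumulations of read starts. S1 might work under other conditions, but these would first need testing against a known junction.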